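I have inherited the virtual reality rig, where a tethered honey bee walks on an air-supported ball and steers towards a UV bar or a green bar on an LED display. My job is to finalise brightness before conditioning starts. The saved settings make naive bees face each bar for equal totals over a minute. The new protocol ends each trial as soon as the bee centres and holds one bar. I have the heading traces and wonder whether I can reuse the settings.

What do those totals contain? Facing time is roughly the chance of selecting a bar multiplied by how long it is held. If UV holds bees longer, equalising totals will have dimmed it until it is selected less often. In a walking maze I would expect only about a third to take UV first. Our protocol scores exactly that first selection, so I need to calibrate on it.

I cannot assume tethered bees behave alike, so I will show each bar alone and count how often they abandon it. From the old traces, I will extract first selections and plot the fraction facing each bar every second. Green leading and UV overtaking would expose two biases cancelling.

Next I will run the new protocol at several brightness ratios, fit the UV-first fraction against log ratio, and take 0.5. Fresh bees must give a confidence interval inside a margin I set beforehand. Facing time may then be unequal, and more tuning would probably undo my match. I will compare learners with controls that have seen the bars equally long.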